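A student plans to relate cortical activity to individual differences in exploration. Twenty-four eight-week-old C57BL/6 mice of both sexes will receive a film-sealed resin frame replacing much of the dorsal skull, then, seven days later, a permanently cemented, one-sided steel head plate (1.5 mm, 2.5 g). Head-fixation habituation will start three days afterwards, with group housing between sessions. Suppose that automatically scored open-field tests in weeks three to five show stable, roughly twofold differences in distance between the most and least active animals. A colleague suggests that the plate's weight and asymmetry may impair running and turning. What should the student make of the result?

If these scores proved misleading despite good tracking and repeatability, the hidden step would be that mice differed in how well they tolerated the implant. A persistent handicap would look just like a stable trait.

The plate is roughly 10–13% of body weight, so your colleague's suggestion is reasonable. But every mouse carries the same load, and a shared slowing would leave the ranking largely intact. To create your spread, it would have to halve travel in some animals while sparing others. Mice generally adapt to such loads within days, yours have had a week or more, and open-field walking is undemanding. A handicap that large should also show as head tilt, circling or poor weight recovery. Meanwhile, a twofold range between the extremes of 24 mice is ordinary even without surgery.

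Lighter females carry proportionally more, but a few percent of body weight is unlikely to halve their activity. You can check distance against sex, weight and turning bias in your existing data.

I would treat the result as real, stable individual variation in open-field activity and proceed with the cortical comparison, including sex in the analysis. The plate may shift absolute distances somewhat, but it is unlikely to explain the differences.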